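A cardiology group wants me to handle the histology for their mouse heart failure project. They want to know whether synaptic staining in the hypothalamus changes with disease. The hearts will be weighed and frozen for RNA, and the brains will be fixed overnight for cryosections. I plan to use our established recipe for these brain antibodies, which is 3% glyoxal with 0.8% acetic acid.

Seeing hearts and acetic acid in one plan makes me pause. When mouse heart spends the night in this mixture, N-cadherin signal-to-noise can end up several times lower than in glyoxal and PBS alone. If I were staining intercalated discs, I would drop the acid.

But no heart will enter this fixative. I am staining only brain, where acid is reported to help and our recipe already suits the antibodies. I'll prepare the usual mixture, acid included, fix diseased and control brains for the same time, and image them with identical settings.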